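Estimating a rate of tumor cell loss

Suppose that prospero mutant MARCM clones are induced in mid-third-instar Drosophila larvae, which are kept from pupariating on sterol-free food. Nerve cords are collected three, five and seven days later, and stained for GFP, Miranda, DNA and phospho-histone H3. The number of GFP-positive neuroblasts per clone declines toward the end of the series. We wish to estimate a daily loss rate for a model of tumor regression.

The counts must be rebuilt before any rate is fitted. Within about a week, late-induced prospero neuroblasts become quiescent-like, and many lose GFP while retaining Miranda. A curve fitted to green cells treats these survivors as losses.

Search whole nerve cords in the Miranda channel, without a GFP mask. Take each contiguous three-dimensional cluster of supernumerary neuroblasts as a clone, and count every member, accepting nuclear Miranda. Include wholly unlabelled clusters. Exclude normal neuroblasts by their solitary, stereotyped positions in controls of the same age and diet.

At each time, calculate f = GFP-positive cluster neuroblasts / all cluster neuroblasts. The original count missed the proportion 1 − f, and no single correction serves the whole series.

Now fit the model to the Miranda counts. If they are stable, there is no net loss to explain, and scarce mitoses with cytoplasmic extensions favor arrest. If they decline too, test directly for death and differentiation.

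The cluster definition lacks validation by independent lineage tracing, so confirm that both counts agree in young clones and that uninduced larvae have no clusters.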